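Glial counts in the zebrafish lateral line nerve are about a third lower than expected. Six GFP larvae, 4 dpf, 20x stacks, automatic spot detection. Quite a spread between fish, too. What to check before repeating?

Check the spot detection first. Lateral line glia are elongated and closely packed, so with cytoplasmic or membrane GFP, neighbours easily merge into one spot. Count the same stretch by hand in your highest and lowest scoring fish, stepping through the slices, then overlay the detected spots. What you see should point to one of these causes.

1. If you can see cells that the software misses, adjust the detection. Reduce the spot diameter for merged pairs, and subtract background and lower the threshold for dim cells. Tune on two fish and test on the other four, working in 3D with the correct voxel size.
2. If you can't separate cells by eye either, the images are limiting. Use a 40x water objective with steps of about 1 µm or less, and image the nerve nearest the objective. A nuclear label helps most.
3. If the dimmest fish give the lowest counts, suspect variable expression. Mixed copy number or silencing would explain both the shortfall and the spread. Outcross one good carrier and check for nuclei along the nerve that lack GFP.
4. If manual and automatic counts agree, check that you are comparing like with like. Count over the same somites, express the result per 100 µm, and confirm that your expected figure came from the same age, region and marker. Compare body lengths too, since cool or crowded dishes slow development.

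If retuning recovers the missing third, you can simply reanalyse your stacks. Otherwise, repeat with 10 to 12 larvae from at least two clutches, raised at 28.5 °C. Fix a few siblings for anti-GFP and DAPI as an independent count. If that is also low, the number is probably real for your line.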